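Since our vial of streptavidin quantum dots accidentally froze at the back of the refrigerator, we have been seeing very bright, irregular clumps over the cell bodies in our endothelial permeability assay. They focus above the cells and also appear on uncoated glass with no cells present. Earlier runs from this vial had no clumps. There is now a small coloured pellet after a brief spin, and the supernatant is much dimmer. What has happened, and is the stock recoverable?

Freezing has aggregated the dots, and the stock is not realistically recoverable for quantitative work, so I would replace it. As ice forms, particles and salts concentrate in the remaining liquid and the dots stick together, usually irreversibly. The clumps on bare glass show that the cells aren't responsible, and the pellet and dim supernatant mean that much of the material is affected. Vortexing or sonication rarely restores single particles, and hard sonication can damage the streptavidin.

If you need a qualitative pilot while waiting:

- Spin at 5,000 to 10,000 × g for five minutes and take the upper supernatant.
- Check for remaining clumps on bare glass at your working dilution.
- Confirm that it binds a biotin-coated surface and that excess free biotin blocks binding.

Even if it passes, its concentration and binding activity may have changed, so don't compare it with earlier runs. Repeat any experiments done since the freeze, because masking the clumps won't correct for the lower dose of free dots. Dye-labelled streptavidin is a useful stopgap for locating leaks, although it mainly passes between cells, whereas the dots may cross through them.

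Keep the replacement at 2 to 8 °C in a box away from the back wall, with a min/max thermometer beside it. Spin it before each use, and run your usual negative and positive controls to establish the new baseline.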